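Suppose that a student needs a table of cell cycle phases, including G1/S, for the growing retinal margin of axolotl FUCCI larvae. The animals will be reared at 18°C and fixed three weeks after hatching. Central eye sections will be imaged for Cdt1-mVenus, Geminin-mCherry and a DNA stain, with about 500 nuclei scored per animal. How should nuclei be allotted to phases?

Any colour key presumes that each appearance corresponds to one state. Where an overlooked state looks the same, its members are silently added to the recognised one. Thus an antibody used to purify mouse astrocytes also captures myelin-lineage cells, probably because the antigen is shared, and the preparation seems purer than it is.

Here the vulnerable entry is the two-colour nucleus, conventionally G1/S. The axolotl Cdt1 probe can return before division, creating another overlap at G2/M. The table would then exaggerate G1/S at the expense of G2/M. Experience varies between laboratories, and the split in retina is unknown, so it must be checked.

Identify mitoses by condensed chromatin first. Score mVenus alone as G0/G1 and mCherry alone as S/G2. To resolve nuclei with both, provide EdU until fixation, for longer than G2 plus M, since a short pulse labels neither group. Pilot the duration, taking spinal cord's nine-hour G2 plus M as a rough guide. Extend it if mitoses lack label, and reduce it if many mVenus-only nuclei have label. Enter EdU-negative double positives as G1/S and EdU-positive ones as G2/M. Without this evidence, head that column "G1/S or G2/M".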